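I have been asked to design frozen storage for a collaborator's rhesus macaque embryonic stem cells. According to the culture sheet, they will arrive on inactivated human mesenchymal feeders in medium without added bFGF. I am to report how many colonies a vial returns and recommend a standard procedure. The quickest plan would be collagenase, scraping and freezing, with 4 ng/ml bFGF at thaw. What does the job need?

A count from that plan alone could understate what these cells can deliver, and I might wrongly blame the line. Human H1, H9 and DF19 cells grown on adipose mesenchymal feeders without added bFGF come back with fewer colonies from scraped clumps than from Accutase single cells, in medium formulated without ROCK inhibitor. Giving those single cells bFGF lowers their recovery. Both of my precautions could therefore work against me.

I can't assume that macaque cells behave alike, so I need a comparison before banking. I'll freeze matched wells, one per vial, as Accutase single cells and as scraped clumps. Equal fractions of each will go into triplicate feeder wells with bFGF and triplicate wells without. By day 12, while colonies are still distinct, I'll count the undifferentiated, alkaline phosphatase-positive ones and estimate their combined area. I'll also check markers and karyotype on both sides of the freeze.

If both preparations recover badly, I'll troubleshoot first. I'll drop bFGF from the thaw only if yield rises with no increase in differentiation. If single cells win on number and at least tie on area, I'll bank single cells. Otherwise I'll bank clumps.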